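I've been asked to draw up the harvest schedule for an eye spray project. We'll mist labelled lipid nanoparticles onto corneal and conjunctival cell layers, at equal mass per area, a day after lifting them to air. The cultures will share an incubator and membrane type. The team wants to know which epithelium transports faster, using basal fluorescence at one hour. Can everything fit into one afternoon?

What bothers me is that we'd be interpreting a non-arrival, and something can fail to arrive for more than one reason. If one group is prone to the uninteresting reason, it gets credited with the interesting one. Picture memory tests have this trouble: rejecting a lookalike counts as noticing a difference, even when the person simply failed to recall the original.

Our uninteresting reason would be particles still floating above the cells. Lung lines in air build surface layers of very different depths, and the deeper ones probably delay crossing. I don't know that eye cultures do, but if so, we'd call the wetter epithelium slower.

I'll therefore book two days. Just before spraying, I'll measure depth on about ten spares of each type, taking 10 × µL/cm² as micrometres and using confocal imaging below about 10 µm. At one hour and again at 24, I'll harvest surface rinses, cells and basal medium into separate tubes. If the deeper layer holds its particles early and the gap later closes, we'll need an equal-depth run before naming a faster tissue.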